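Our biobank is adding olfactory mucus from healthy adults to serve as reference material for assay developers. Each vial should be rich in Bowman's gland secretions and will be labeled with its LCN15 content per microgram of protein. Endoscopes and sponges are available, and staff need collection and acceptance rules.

Sponging the olfactory cleft and accepting protein-rich samples seems sensible, but neither placement nor yield proves olfactory origin.

1. Instill 1 mL of 37°C saline into one nostril of a donor kneeling face down, forehead on the floor. This recovers about tenfold more LCN15 per unit protein, probably by pooling in the cleft.
2. After one minute, have them stand, then collect and snap-freeze the drainage to preserve it.
3. Judge vials by LCN15 per protein relative to the donor's respiratory mucus, because this tests origin. Evidence is sparse, so check every donor.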